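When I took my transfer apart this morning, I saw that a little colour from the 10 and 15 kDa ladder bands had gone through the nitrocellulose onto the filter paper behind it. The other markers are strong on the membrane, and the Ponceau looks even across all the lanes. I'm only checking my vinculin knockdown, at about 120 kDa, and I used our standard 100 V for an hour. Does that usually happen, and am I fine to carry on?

Yes, that's normal, and you're fine to carry on. Small proteins leave the gel fastest and are retained less well by nitrocellulose, so a little of the 10 and 15 kDa markers often passes through in an hour at 100 V. Vinculin moves much more slowly and binds well, and your strong upper markers and even Ponceau are just what you want to see.

Photograph the Ponceau if it's still visible, since total protein makes a good loading reference for the knockdown. Then block and probe as usual, and keep the same transfer settings next time.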